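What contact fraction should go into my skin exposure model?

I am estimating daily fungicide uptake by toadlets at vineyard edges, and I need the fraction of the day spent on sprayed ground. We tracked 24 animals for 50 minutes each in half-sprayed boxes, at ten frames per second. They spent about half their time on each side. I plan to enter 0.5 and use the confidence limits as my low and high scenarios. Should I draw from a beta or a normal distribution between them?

Measure the fraction over about 24 hours before fitting either distribution. Your model needs a daily value, and your interval describes only the first 50 minutes. Some toadlets barely move that early, and a preference expressed through resting sites takes time to appear. A product that starts near 0.5 can average a quarter or less over a day, well outside your proposed scenarios.

Film the same setup through day and night, with infrared in darkness. You can drop to one position every 15 minutes, which hardly changes mean occupancy. Discard positions in a central strip, about 2.5 cm wide in a 20 cm box, and calculate treated / (treated + clean) for each animal. Check that animals visited both halves and that the cumulative fraction has leveled off, extending the recording if necessary. Build your distribution from those individual values.

Meanwhile, label 0.5 as an assumption of no avoidance. Keep it as a scenario afterward too, since avoidance in a box may weaken on vineyard soil and does not establish protection there.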